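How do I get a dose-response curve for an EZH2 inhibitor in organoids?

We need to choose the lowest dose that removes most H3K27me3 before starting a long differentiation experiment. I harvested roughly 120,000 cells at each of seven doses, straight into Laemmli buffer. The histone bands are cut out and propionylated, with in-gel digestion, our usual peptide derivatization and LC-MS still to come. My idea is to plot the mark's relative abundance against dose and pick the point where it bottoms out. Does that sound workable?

Yes, provided you can still measure the mark when little remains. If your usual derivatization is the solution protocol with 1% phenyl isocyanate (PIC) for an hour, a sizable portion of these gel-extracted peptides will stay unlabeled. Weakened H3K27me3 peaks could drop below detection early, making an inadequate dose look sufficient.

Raise the stock to 5% as well as extending the reaction, since time by itself may not close the gap. Recover the peptides without formic acid, concentrate them, and bring them to 10 µl in 100 mM triethylammonium bicarbonate, pH 8.5. Under a fume hood, combine 5 µl of PIC with 95 µl of acetonitrile and immediately add 3 µl per sample. React for 90 minutes at 37 °C before acidifying, diluting and desalting.

Rehearse on an expendable band, because support for these settings is limited to one lab. Leave PIC variable in the search and inspect the unlabeled signal. Also, avoid subdividing your dose samples, as full coverage of the H3K27/H3K36 peptide requires around 100,000 cells however well it labels.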